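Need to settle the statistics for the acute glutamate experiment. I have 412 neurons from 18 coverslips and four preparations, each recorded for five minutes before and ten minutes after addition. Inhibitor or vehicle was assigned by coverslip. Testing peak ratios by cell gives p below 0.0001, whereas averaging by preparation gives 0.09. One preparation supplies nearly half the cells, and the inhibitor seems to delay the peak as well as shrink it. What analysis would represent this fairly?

Treat the coverslip as the experimental unit, since that is what you assigned. Fit log peak ratio relative to baseline with treatment and preparation as fixed effects and coverslip as a random intercept, using Kenward-Roger degrees of freedom. Analysing the 18 coverslip means with preparation as a block is simpler and should agree closely. Both limit the large preparation's influence and avoid the cell-level test's false precision.

Report the effect with its 95% confidence interval, plot coverslip means coloured by preparation, and check it with each preparation omitted. Generalizing to new preparations still rests on four replicates, so report that comparison too.

Keep amplitude primary, with time to peak and area under the curve as exploratory outcomes. If traces are still rising at ten minutes, the apparent shrinkage may partly reflect delay.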